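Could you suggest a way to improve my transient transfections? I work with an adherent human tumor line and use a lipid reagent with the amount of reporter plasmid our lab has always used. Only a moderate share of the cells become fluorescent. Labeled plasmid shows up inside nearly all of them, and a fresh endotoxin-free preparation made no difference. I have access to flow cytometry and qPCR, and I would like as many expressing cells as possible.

With uptake that good, you may be giving too much DNA. In cells that sense foreign DNA strongly, a routine dose can lie far beyond the optimum, probably because it triggers defenses that suppress expression. Pushing in more plasmid would not address that.

1. Seed 50,000 cells per well in 24-well plates, allowing triplicates for each condition and harvest.
2. Give them 1, 0.5, 0.25, 0.1 or 0.05 µg of plasmid. Cover the whole range, because the best dose may be a tenth of the standard one.
3. Use the same lipid volume everywhere. For Lipofectamine LTX, start at 2.75 µL. The low doses will look very lipid-rich, and that is intended.
4. Leave out filler DNA. Empty vector can be sensed too and might erase the benefit, though that has not been tested.
5. Measure the positive fraction, intensity and viable count at 24 and 48 hours, as their optima can differ. Multiply viable count by positive fraction to get your yield, and pick the lowest dose on its plateau.
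6. Run RT-qPCR for IFNL1 across the series, including cells given lipid alone. Induction that eases as DNA falls suggests your line is a suitable candidate. Merely expressing cGAS or IFI16 is not enough, and downstream antiviral genes often remain elevated at low doses.
7. If you still need more, test leaving serum in during transfection for a modest gain, or move to electroporation for a potentially larger one.

Treat this as a pilot. The evidence comes from PC-3 with a single reagent and reporter, and some of the benefit could reflect better complexes at the higher lipid ratio. I would not expect it in HEK-293T, which barely expresses these sensors, or in T cells, where uptake may be the obstacle.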